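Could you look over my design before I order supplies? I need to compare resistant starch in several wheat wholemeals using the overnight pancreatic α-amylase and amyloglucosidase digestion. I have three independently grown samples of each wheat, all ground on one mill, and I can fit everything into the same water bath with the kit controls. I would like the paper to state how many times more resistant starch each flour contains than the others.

A quick set of ratios would present as properties of your flours numbers that may partly belong to your α-amylase lot. Another lot with identical labelled activity can double a wholemeal result, leaving kit controls and purified starch almost untouched. Because some flours move more than others, sharing a water bath does not protect the ratios.

1. Order two distinct α-amylase lots, each sufficient for the entire set, and record their numbers.
2. Assay every sample with both over several runs, holding other reagents constant. Include stored normal and high-amylose reference wholemeals each time, and work on a dry-weight basis.
3. For each flour, average ln(lot B result / lot A result) across runs. Exponentiate that average and its confidence limits to see how far the flour shifts. Use no shared correction unless the flours shift alike.
4. Calculate your fold differences within each lot. Where they conflict, publish both and claim only what both support.

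Very large contrasts are likelier to survive than twofold ones. Evidence on how often lots disagree is thin, so your second lot is the practical check.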